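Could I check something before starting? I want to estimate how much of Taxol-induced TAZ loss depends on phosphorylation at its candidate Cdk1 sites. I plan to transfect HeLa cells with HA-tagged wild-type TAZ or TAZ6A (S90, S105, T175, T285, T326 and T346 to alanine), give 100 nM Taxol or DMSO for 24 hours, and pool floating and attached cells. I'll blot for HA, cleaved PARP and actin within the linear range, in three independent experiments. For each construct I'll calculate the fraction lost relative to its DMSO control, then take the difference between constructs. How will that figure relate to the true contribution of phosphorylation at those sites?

Comparing each construct with its own DMSO control takes care of differences in transfection and starting abundance. Pooling the floating cells keeps the mitotically arrested population in the sample, and cleaved PARP will show whether apoptosis is comparable. So the difference should reflect the six residues.

Could six alanines reshape TAZ and make it hard to degrade, regardless of phosphorylation? They would need to create a protective structure or disrupt recognition by the degradation machinery. But TAZ is largely disordered, and these are small, scattered substitutions outside its WW domain and coiled coil. There is little folded structure at those positions to disturb, and the known phosphodegron serines, S58/S62 and S311/S314, are retained. General resistance is therefore unlikely, and I wouldn't change the design for it.

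That leaves the arithmetic. If, for illustration, wild type falls by 70% and 6A by 20%, the site-dependent loss is 50 percentage points, or about 70% of the wild-type response. The remaining 20 points represent loss that doesn't need those sites. Calculate the difference within each experiment, then report the mean and spread across the three.

Your figure should be a reasonable estimate of the true contribution of phosphorylation at those six sites, taken together, to TAZ loss at 24 hours, within ordinary blotting error.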